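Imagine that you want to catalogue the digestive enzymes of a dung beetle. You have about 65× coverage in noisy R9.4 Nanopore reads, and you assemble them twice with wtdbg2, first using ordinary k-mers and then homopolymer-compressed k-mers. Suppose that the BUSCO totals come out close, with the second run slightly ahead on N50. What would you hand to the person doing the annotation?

Most of you will say the second run. But two students can earn the same exam mark while missing different questions, and a BUSCO total is that kind of mark. In one aphid, these two seed types are known to be able to recover different genes and leave different breaks, so that merging beats either run. Whether a beetle gains in the same way isn't established, so you check before deleting anything.

Put the two lists of gene identifiers side by side. Then align the assemblies, and ask whether the runner-up holds sequence that the leader truly lacks, or bridges places where the leader stops. If so, run quickmerge. Your more complete assembly is the query, and a first value to try for `-l` is the other assembly's N50.

Now, don't celebrate a bigger N50, because a false join gives you that as well. Polish the merge and your best single draft identically, check duplication, and confirm the new junctions with long reads or Hi-C. Hand over the merge only if it is still better and passes those checks. Failing that, hand over the single draft.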